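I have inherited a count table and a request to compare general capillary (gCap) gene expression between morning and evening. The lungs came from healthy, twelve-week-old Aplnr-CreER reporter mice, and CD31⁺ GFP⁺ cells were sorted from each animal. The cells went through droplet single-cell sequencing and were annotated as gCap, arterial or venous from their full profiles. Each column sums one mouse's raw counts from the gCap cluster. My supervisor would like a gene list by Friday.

My first thought is about what that gate lets in. Aplnr-CreER marks some arterial and venous endothelium along with the gCap majority, and labeled venules even share Gpihbp1. Had the whole sort been lysed together, a different proportion of venous cells in the evening samples could have looked like a daily rhythm. I would then have called the material gCap-enriched and wanted validated extra gates before assigning such changes to capillaries.

But these columns contain only cells individually identified as gCap. The arterial and venous cells received their own annotations and never entered the sums. However many the sorter collected, their abundance does not drive this table. I have no reason to request more antibodies or another sort.

I'll run the ordinary pseudobulk analysis. I will filter out weakly expressed genes, normalize for library size, and test evening against morning with each mouse as one replicate. Friday's list will give fold changes and false discovery rates, and I will describe them as differences in gCap expression.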